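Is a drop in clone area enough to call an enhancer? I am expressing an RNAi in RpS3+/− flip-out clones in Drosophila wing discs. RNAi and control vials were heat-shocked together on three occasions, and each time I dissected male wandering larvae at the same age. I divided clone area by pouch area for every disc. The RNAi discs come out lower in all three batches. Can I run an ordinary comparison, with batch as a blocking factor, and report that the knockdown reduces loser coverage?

Yes. A drop like this can be misleading when genotypes contain different proportions of the two sexes, because Minute cells cover much less of the pouch in males, and a male-rich group then looks enhanced. You dissected males throughout, so that cannot explain your difference, and each batch has its own control. Fit coverage against genotype and batch as you proposed, and report the difference with its confidence interval. Describe it as reduced coverage, since a claim about increased killing would need a measurement of border apoptosis.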